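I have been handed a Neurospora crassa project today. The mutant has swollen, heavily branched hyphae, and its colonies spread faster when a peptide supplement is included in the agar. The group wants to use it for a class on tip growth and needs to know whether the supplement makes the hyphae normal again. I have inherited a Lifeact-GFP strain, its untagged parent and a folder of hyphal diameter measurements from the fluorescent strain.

Most people would start by comparing fluorescent hyphae with and without peptide. But Lifeact interferes with actin turnover, and if it already slims these hyphae, I could miss a real response. That concern comes from a single fission yeast mutant, so I cannot assume it applies here.

I therefore need the untagged parent on the microscope first, stained with calcofluor, on medium where I can confirm faster growth. Then I will add the tagged mutant and both versions of wild type, each with and without peptide. Thinner untreated hyphae in the tagged mutant would be my warning.

For every independent culture set, I will calculate how much the peptide reduces diameter, subtract the tagged reduction from the untagged one, and put a confidence interval around the average. If the tag matters, I will base the class on untagged hyphae.

I should also try a peptidase knockout, with twofold dilutions and its own untreated control. Better rescue would implicate intact peptide and might uncover a shape response. Needing more would suggest food, and no change would leave me undecided.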